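**Motif blots in insect cells**

Criteria drawn from the clearest examples tend to exclude real but less conspicuous ones. Proton currents in small mouse tumour immune cells illustrate this. They are so weak that electrical leak shifts their apparent reversal voltage, and the customary requirements would probably disqualify many good recordings. Identification relies instead on responses to pH and a blocker.

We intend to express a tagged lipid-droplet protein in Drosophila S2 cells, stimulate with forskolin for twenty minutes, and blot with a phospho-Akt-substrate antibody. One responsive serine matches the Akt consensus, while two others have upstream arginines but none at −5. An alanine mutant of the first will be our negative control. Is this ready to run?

The control assumes that only a textbook example can count, which leaves any unconventional contributor in place. Motif fit corresponds to the recording requirements, and the two imperfect sites to the weak currents. A surviving band could make us dismiss real phosphorylation as nonspecific binding.

Akt-substrate antibodies can detect PKA-type sites without the −5 arginine, so one consensus match need not mean one detected site. The mutant evidence comes from a single protein, so treat this as a suspicion for the fly protein and test it first.

1. Make each single mutant, the doubles and the triple.
2. Blot alongside wild type, with and without forskolin.
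3. Normalise to total recovered protein.
4. Adopt as the control a functional mutant whose induction reaches background, expecting it to need several substitutions.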